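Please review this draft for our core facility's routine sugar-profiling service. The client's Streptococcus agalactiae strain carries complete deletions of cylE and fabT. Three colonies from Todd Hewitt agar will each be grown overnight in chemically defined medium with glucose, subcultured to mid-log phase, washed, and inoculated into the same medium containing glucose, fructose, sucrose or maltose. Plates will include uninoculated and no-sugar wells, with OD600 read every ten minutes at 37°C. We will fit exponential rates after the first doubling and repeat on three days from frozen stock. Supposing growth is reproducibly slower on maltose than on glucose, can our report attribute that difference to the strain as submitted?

We are being asked to describe this strain, with no claim about what either deletion does, so we can manage without a parent or complemented control. We do need the cells in the wells to represent the submitted stock, and the fitted slopes to represent growth on each sugar.

Let's start with the cells. Losing FabT derepresses fatty acid synthesis, which could be costly in defined medium. Our glucose precultures might select a suppressor that also alters carbon regulation, leaving us measuring poor maltose use in a variant we enriched ourselves. How far could that get? If we allow roughly fifteen generations of preculture, a variant starting at one in a hundred thousand and growing 50% faster gains about 180-fold, still well under one percent. A takeover would require the submitted strain to grow very poorly, which should show up as stalled or erratic precultures. It would also have to yield the same maltose phenotype across separate colonies and three returns to the freezer. A variant already dominant in the stock is simply part of what the client submitted.

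Now we turn to the slopes. Glucose-grown cells may need time to induce maltose uptake, so we could mistake a lag for slow growth. Fitting after the first doubling excludes most of that adjustment, and ten-minute readings let us see whether the fitted stretch is log-linear. Washing removes residual glucose, while the no-sugar wells reveal growth on reserves or other medium components. Chain length could change the OD per cell between sugars, but a constant scaling factor drops out of an exponential rate.

None of these risks is likely to produce a reproducible false difference, so we can run the protocol as drafted and report that the submitted strain grows more slowly on maltose than on glucose in this medium at 37°C.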